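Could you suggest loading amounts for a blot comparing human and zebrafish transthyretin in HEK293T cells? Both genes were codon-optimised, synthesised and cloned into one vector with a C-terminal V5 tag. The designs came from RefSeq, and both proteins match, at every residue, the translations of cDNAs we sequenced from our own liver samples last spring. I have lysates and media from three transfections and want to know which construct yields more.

Load equal total protein in a dilution series, so that you can compare bands within the linear range. Try 20, 10 and 5 µg of each lysate on one gel. Run the media too, since transthyretin is secreted, using the same fraction of each culture. Probe for V5, avoid saturated exposures, normalise lysate signals to a total protein stain and compare across your transfections.

Such comparisons can mislead when a synthetic gene copies a database error that nobody has checked independently. RefSeq glycoprotein H from rhesus lymphocryptovirus, for instance, has a probable assembly error near residue 614 that keeps the reading frame open but removes a cysteine and severely lowers expression. Neither high identity to a homologue nor matched vectors would protect you from that.

Your own cDNAs, however, already confirm every residue of both designs, so there is nothing to resequence or rebuild. Go ahead with the blot. If yields differ reproducibly at similar transfection efficiency, report a real difference between these constructs in these cells.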